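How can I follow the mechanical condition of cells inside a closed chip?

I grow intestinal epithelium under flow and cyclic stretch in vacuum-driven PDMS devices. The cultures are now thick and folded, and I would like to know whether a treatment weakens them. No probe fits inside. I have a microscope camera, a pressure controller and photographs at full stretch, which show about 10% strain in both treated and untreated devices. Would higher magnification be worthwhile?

Film the recoil instead. PDMS dominates the stiffness, so even sharper photographs may show no difference. Soft tissue can still add considerable damping, and a mature epithelium may lengthen recovery by roughly half.

First confirm that steady strain is linear in pressure. Hold about 10% stretch until it settles, vent abruptly and record at least ten frames per second for five seconds or more, watching focus. Convert landmark spacing to strain, skip any instantaneous jump and fit ε(t) = ε_rest + A·exp(−t/τ_c). Inspect the residuals. The fitted τ_c is the retardation time.

Repeat during treatment, with untreated devices alongside. Finally, trypsinize for about an hour, confirm that the cells are gone and measure again with identical pneumatics. This baseline is essential because the polymer and air lines contribute their own delay.

Healthy tissue should hold its τ_c, while damage should bring it toward baseline. Judge changes against scatter between releases and chips, and do not convert them to a tissue modulus. Results across labs are mixed, so verify that your seeded and stripped chips differ, and compare with junction imaging.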